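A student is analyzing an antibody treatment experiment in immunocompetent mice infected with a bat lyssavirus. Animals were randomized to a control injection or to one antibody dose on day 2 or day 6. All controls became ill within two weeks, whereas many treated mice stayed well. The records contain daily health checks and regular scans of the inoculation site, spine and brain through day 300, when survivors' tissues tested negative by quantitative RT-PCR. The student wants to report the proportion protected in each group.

Question 1. When does counting healthy treated mice exaggerate protection, and does that apply here?

It does so when the count is made while disease may merely be postponed. After a single dose, virus can persist at the inoculation site despite clear brain scans, then rebound two to three weeks after treatment. Even mice with normal immunity can die more than two months after infection. These records, however, run through day 300, many months beyond that period, and the tissue assays support the scans. Late deaths have had ample time to appear, so the ordinary survivor count is a sound measure of durable protection.

Question 2. How should the student carry out the analysis?

She should first account for every randomized mouse, treating deaths and humane euthanasia as events and censoring survivors at day 300. Next, she should draw a Kaplan–Meier curve for each group, keeping the two dosing days separate. She should then divide survivors by the number assigned to each group, provided none was lost to follow-up, and attach an exact binomial confidence interval. Finally, she should compare each treated group with controls, using Fisher's exact test for final proportions or a log-rank test for survival times, as specified in the study plan. She needs neither further observation nor a discount for future relapse.

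Question 3. What can she conclude?

Where survival clearly exceeds that of controls, she can state that one dose gave lasting protection under these conditions. She can add that viral RNA was undetectable in the sampled tissues, giving the assay's limit. Earlier dosing usually does better, and evidence for the reverse is weak, but she should read the ranking from her own data and remember that small groups may leave it unresolved. Outcomes are mixed between laboratories, so another virus, antibody or dose needs its own check. No result here would justify postponing human post-exposure prophylaxis.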